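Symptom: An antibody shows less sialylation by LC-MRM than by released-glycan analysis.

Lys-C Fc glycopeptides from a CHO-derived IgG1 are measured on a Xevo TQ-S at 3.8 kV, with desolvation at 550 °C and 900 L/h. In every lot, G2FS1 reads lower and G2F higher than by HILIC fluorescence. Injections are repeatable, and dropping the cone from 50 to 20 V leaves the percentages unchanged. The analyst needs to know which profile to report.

Likely cause: G2FS1 is losing sialic acid during spraying and drying. In StepWave instruments this can depend on heat, gas and, more weakly, capillary voltage, so the unchanged result at 20 V does not exclude it.

Remedy:

1. Resolve native G2F from G2FS1, or inject pure G2FS1 glycopeptide. Where G2FS1 elutes, record its area P and the G2F area D. Track F = D/(D + P).
2. Run a factorial in desolvation temperature, gas flow and capillary voltage, replicating a center point around 400 °C, 400 L/h and 3 kV. This is the essential step.
3. Fit both F and P, and adopt conditions that minimize F with adequate signal.
4. Screen cone and source offset. If F is unaffected, set them for best response.
5. Calculate each glycoform's factor k as HILIC fraction divided by MRM fraction. Report kA/Σ(kA), where A is peak area.
6. Check separate lots for low sialylated values, and rely on HILIC until they agree.

Limits: Support is confined to one instrument model and one backbone. Measure F to learn the size of your own bias.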